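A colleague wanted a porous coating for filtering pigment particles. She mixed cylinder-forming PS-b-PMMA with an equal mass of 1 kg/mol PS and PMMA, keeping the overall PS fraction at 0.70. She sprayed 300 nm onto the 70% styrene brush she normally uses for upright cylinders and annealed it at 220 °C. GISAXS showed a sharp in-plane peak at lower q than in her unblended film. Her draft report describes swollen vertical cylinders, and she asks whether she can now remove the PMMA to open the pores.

She should wait, because these cylinders probably lie flat and would give no straight pores through the coating. Her brush choice comes from neat copolymer, but half of this film is very short homopolymer. Chain ends favor a hard wall, so short chains are thought to collect at the substrate. Horizontal cylinders let the PS matrix and its homopolymer cover the styrene-rich brush, which offsets the cost of excluding PMMA.

The peak shift does not establish swelling. Horizontal cylinders give a dominant in-plane reflection near (√3/2)q*, where q* is the primary peak position. Reorientation alone therefore raises the apparent period, 2π/q, by about 15%.

She should prepare lower loadings, follow q* through the series, and see whether her strong peak sits near 0.87q*. She should then image a cross section down to the brush. A hexagonal top view would not settle the matter, since spheres can produce one too.

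The evidence for this behavior covers a narrow range of films, and substrate enrichment is inferred, so her own cross section should decide whether she etches.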